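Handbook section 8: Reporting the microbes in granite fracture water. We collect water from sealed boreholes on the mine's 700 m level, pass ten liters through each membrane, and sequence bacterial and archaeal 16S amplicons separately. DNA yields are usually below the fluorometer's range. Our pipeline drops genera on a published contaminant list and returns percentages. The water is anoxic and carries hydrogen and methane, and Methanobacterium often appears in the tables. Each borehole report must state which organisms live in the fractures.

With yields too low to measure, stray DNA can rival the sample's own. Extraction blanks can contain methanogens, which published lists miss because they derive mainly from bacterial surveys. Neither passing our pipeline nor suiting the chemistry establishes residence.

1. Sequence field, service water, extraction, and no-template controls, even without visible bands, because contaminants differ between projects.
2. Amplify every control with both primer sets. This matters most, since bacteria-specific primers cannot clear Methanobacterium.
3. Compare counts and prevalence of exact variants before filtering, because deletion inflates whatever survives. Matches in laboratory blanks suggest laboratory contamination, while matches only in field controls implicate sampling.
4. Investigate before deleting. Rich neighboring or co-sequenced samples can leak into blanks, and reads in listed genera below roughly 97% reference identity may be misclassified residents.
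5. Cross-check with SourceTracker, using controls as sources, and confirm key taxa by independent extraction, since the "unknown" fraction can hide contaminants.
6. Report recurring variants absent from suitable controls as probable residents, and those comparably represented in controls as possible contaminants. Without suitable controls, report their origin as unresolved.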